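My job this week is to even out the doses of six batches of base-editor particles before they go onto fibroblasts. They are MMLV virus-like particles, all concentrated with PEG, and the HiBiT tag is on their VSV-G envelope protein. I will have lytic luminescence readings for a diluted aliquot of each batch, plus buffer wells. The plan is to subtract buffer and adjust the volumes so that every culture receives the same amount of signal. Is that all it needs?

I should think about whether buffer is an adequate blank. Concentrated MMLV/VSV-G preparations produce some lytic signal with no tag in them, and buffer doesn't show it. That matters when the tagged protein is scarce, as with a cargo that barely gets packaged, because the background could then be much of the reading. For that kind of job I would want identically concentrated untagged particles as my comparison, and a blot to back up any weak positive.

Here, though, the tag is on VSV-G, which is abundant. Untagged preparations read roughly 120-fold lower than ones with tagged VSV-G, so leaving the background in costs me about one percent. Whatever produces it, an error that small will not change how I dose these cultures.

I will read equal volumes at the same dilution, subtract buffer, and pick one batch as the reference. Each batch's dose volume will be the reference volume multiplied by the reference signal and divided by that batch's signal. I am going ahead with the buffer blank as planned.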